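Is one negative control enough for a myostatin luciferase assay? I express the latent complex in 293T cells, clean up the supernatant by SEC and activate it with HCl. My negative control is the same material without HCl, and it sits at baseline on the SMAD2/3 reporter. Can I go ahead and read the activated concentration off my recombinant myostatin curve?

Not yet. A latent host factor would also sit at baseline until acidified, then dilute smoothly and register on your curve.

Run non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 blocker, checking that it silences comparable standard. Convert both readings to concentrations, subtract blocked from unblocked, and multiply by the dilution factor. Only that difference counts as myostatin activity.

Whatever remains should resemble empty-vector supernatant purified and acidified identically. Finally, skip the HCl and confirm GASP1-sensitive signaling on reporter cells transfected a day earlier with TLL2, a protease that activates myostatin.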